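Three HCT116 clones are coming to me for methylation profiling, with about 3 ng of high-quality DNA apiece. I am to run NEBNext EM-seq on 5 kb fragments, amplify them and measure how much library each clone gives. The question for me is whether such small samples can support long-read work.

A quick run by the manual could have me blaming low yield on sample size when denaturation is costing me library. Long, low-input DNA gives more in about 67% formamide at 80 °C than in the default 20% at 85 °C. So my post-oxidation bead eluate will be 6.6 µL, topped up with 13.4 µL of formamide. After 10 minutes at 80 °C and a snap chill, it goes unpurified into a 100 µL APOBEC reaction, which tolerates the diluted solvent. I'll judge the clones on those libraries.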